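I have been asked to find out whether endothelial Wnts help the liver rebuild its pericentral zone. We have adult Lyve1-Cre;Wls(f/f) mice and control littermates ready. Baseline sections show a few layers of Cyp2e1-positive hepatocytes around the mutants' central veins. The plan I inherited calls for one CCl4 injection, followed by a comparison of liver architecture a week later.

My first concern is whether these mutants will have anything to repair. Cyp2e1 activates CCl4, so I might expect a thin necrotic cuff. Yet mice already lacking endothelial Wls can show no detectable injury despite that staining, and I could mistake an undamaged liver for a healed one. Other zonation mutants have reduced or unchanged injury, so each genotype needs measuring. The evidence for protection is thin, and I will check our colony in a small pilot with an early bleed.

The repair question needs normal zonation at dosing.

1. I will use Cdh5-CreERT2;Wls(f/f) mice, giving CCl4 on day 0 and then three consecutive daily tamoxifen doses.
2. I will treat Cre-only controls identically and include both genotypes without CCl4, since deletion alone disturbs zonation.
3. I will confirm similar ALT/AST rises on day 2, backed by histology and perivenous F4/80 staining on days 3–5.
4. I will measure glutamine synthetase, Cyp2e1 and E-cadherin domains around days 5, 7 and 15.

If initial injury differs, I cannot attribute later differences to repair alone.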